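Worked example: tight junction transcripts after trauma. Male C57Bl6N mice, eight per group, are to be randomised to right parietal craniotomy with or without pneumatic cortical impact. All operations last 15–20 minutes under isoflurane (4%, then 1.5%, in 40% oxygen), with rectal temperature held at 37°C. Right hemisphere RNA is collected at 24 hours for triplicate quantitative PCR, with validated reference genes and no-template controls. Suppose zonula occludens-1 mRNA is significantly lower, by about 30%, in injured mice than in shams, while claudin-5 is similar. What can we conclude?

The transcript starts in living tissue, where isoflurane could itself disturb the barrier and alter junction gene expression. However, both groups receive the same brief anaesthetic, oxygen, warming and craniotomy. To produce a 30% gap by itself, anaesthetic exposure would have to differ substantially between groups, and operations lasting 15–20 minutes leave little room for that. It could modify the response to injury, but the difference would still be caused by the impact.

At collection, RNA from the contusion is mixed with RNA from much healthier tissue, which will tend to dilute a local change. Transcripts from dead cells may already have degraded, so cell loss could contribute. Wholesale endothelial loss should also lower claudin-5, making that an unlikely explanation, although zonula occludens-1 is expressed in other cells too. General losses during extraction and reverse transcription are shared with your validated reference genes and largely cancel.

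You can conclude that cortical impact lowers relative zonula occludens-1 mRNA in the injured hemisphere by about 30% at 24 hours, compared with craniotomy under the same anaesthetic, with no detectable change in claudin-5. Whether junction protein or barrier permeability also changes would need separate measurements.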